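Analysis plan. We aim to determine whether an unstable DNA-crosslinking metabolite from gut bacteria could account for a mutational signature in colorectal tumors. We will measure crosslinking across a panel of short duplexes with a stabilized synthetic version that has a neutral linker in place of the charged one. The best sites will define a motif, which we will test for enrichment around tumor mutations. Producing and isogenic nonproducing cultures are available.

The motif could point to the wrong sites. A mostly cyclized colibactin analog at pH 5 robustly crosslinks GC-centered sites that bacterial colibactin at pH 7.4 rejects, most likely through losing its charged center, although cyclization or assay conditions could contribute. We will therefore first compare our analog and producer on one accepted and one rejected site, with vehicle and nonproducer controls and subsaturating doses, running the analog in its own buffer and the culture medium. Unless within-agent rankings match, followed by a wider panel and mapped reacting bases, the bacterial data will define the motif.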